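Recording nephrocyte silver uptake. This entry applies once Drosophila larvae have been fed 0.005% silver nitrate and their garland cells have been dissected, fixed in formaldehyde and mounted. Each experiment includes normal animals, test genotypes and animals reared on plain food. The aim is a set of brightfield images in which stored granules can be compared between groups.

1. Warm up the mercury lamp. Directly photographed granules may be yellowish and easily overlooked.
2. Locate cells with transmitted light, because browsing under DAPI excitation darkens them unevenly.
3. Illuminate through the DAPI cube for about 10 seconds to brown the granules permanently. This timing is only a starting point, so confirm on a spare that longer adds nothing.
4. Close the shutter and photograph in brightfield at fixed settings.
5. Treat every cluster identically, without overlapping exposures, since UV dose affects colour. Plain-food cells should remain free of brown granules.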